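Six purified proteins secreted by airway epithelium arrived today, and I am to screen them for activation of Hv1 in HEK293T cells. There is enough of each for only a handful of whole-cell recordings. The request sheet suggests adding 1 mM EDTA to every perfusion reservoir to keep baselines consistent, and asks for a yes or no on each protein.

If I follow that suggestion, I may answer no six times for the wrong reason. EDTA alone pushes Hv1 opening roughly 40 mV toward negative voltages here, potentially using up the response I am looking for. The scarce protein should go into chelator-free, pH-matched bath, with albumin to verify responsiveness. Separate reservoirs of EDTA and EDTA plus protein will reveal masking, but cannot disqualify a hit. Whether a hit binds the channel or just strips away zinc is a question for the low-zinc-affinity mutant H140A, loop mutants and a binding assay.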